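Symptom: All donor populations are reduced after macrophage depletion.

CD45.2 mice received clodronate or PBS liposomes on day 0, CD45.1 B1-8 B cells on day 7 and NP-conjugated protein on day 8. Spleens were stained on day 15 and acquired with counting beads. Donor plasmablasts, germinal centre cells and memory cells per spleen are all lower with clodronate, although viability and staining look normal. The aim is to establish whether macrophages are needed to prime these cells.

A fold change in a subset count contains two factors: the fold change in total B cells and the fold change in that subset's frequency among them. Clodronate can depress the first for well over a week. Counts alone therefore cannot distinguish poor priming from a spleen with fewer B cells of every kind.

To resolve this, first reopen the files and widen the B cell gate to take in CD138-positive plasmablasts with dim CD19. Use the beads to obtain lymphocytes and B cells per spleen, and graph these by treatment as a finding in their own right.

If the pool is smaller, make the essential correction for every animal:

Normalized response = 100 × donor subset events ÷ total B cell events.

Where CD45.1 cells make up a sizeable fraction of the gate, divide by host B cells instead.

Next, confirm that donor cells follow the pool. They arrived a week after the drug and may have escaped its effects. Set up unimmunized recipients under both treatments and act on the outcome:

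- If donor frequencies agree, keep the normalized response.
- If donor counts agree although host B cells are depleted, return to counts, since dividing would overstate the treated response.
- If both differ, divide each responding count by its treatment's average unimmunized donor count.

Then work out what percentage of donor cells each subset represents. Test log-transformed normalized values, blocking by experiment, and show one dot per mouse next to B cell totals and donor composition.

Report a selective defect when both the normalized value and the donor share drop. Do not attribute a specific macrophage requirement to a subset that only keeps pace with the pool. Use counts if cellularity is unaffected or total yield is your question.

This fix rests on little data, and experience varies across labs. Repeat the pool and recipient checks for each immunogen.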